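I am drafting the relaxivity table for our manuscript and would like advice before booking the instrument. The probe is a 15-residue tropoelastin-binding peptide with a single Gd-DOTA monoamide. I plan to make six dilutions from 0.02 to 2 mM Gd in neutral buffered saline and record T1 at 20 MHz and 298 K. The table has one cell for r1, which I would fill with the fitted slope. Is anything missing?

Each rate you record is the buffer's rate plus concentration times r1, and this peptide's r1 roughly doubles across your range. Your slope would therefore overstate the dilute value by up to twofold. If the peptide self-associates, as it probably does, slower tumbling would explain the climb.

Calculate r1 = [1/T1(sample) − 1/T1(buffer)]/c for every dilution, using seconds and assayed mM Gd. Run triplicates, careful blanks and matching Gd-DOTA dilutions, since drift in that control too would implicate the blank or pipetting. Replace the single cell with r1 listed by concentration.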